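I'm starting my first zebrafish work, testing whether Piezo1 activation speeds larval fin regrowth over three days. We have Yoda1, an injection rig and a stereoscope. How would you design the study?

I'd compare Yoda1 with vehicle in both control and piezo1 crispant larvae, since the drug alone can't establish specificity. Its effects over days often depend on Piezo1, but may not in every setting.

1. Pilot 0.5 to 10 µM with matched 0.1% DMSO, choosing a dose without oedema or impaired circulation.

2. Inject Cas9 with three piezo1 guides, or control guides, at the one-cell stage, and confirm editing.

3. At two days, amputate under tricaine just beyond the notochord. House singly at 28.5°C, refreshing drug daily.

4. Image immediately and daily, measuring regrown area blind. Start with 20 larvae per group in each of three clutches, plus uncut controls for general growth.

Faster regrowth that disappears in crispants supports Piezo1, while persistence suggests off-target action or incomplete knockout, which you'd need a validated null line to separate. Practise cutting first, and check approvals, since regulation often starts at five days.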